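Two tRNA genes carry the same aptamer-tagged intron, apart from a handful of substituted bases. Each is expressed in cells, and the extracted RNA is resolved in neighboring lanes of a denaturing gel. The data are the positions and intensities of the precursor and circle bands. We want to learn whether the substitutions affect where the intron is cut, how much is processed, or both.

A circle band arises when an endonuclease cuts the precursor twice, a ligase joins the intron ends, and the product travels through the gel. For a given precursor, the cuts fix length and junction. Travel depends on length, on structure remaining in urea, and possibly on base modifications.

Intronic substitutions end up in the circle, so they can alter structure, and hence travel, at constant length. Likewise, one sequence in two states could give two bands. Position therefore cannot be solved for length, and the size of the shape contribution is poorly known.

The junction does record the cuts. It follows that we should reverse transcribe, amplify with divergent primers, and align junction sequences from each band to their precursor. Exon bases gained or intron bases lost indicate moved boundaries. Identical junctions point toward conformation or modification, without proving either. Without sequences, we have no grounds to suggest altered cleavage.

Intensity reflects amount times brightness, so efficiency is estimated separately as circle / (circle + precursor). Check for precursor loss against a loading control, and for dimming by comparing aptamer and total RNA staining of in vitro transcripts.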